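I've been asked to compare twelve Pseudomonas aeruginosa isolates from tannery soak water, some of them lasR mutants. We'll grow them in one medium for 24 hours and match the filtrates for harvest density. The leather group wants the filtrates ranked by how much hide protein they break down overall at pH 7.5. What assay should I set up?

Several enzymes will feed one number, and in such mixtures the loss of one can be masked by the rest. That's a worry with lasR mutants, which can look normal on dyed hide powder while being weak on casein and elastin, perhaps because proteases outside LasR control keep working.

It may well happen in these tubes. But it becomes an error only if I read strong digestion as evidence that LasR-regulated enzymes are intact, and the request concerns total breakdown. A mutant filtrate that dissolves plenty of hide belongs high on the list, whichever enzymes are responsible.

I'll use hide powder azure with sterile-medium blanks, stay in the linear range, and rank by dye released.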